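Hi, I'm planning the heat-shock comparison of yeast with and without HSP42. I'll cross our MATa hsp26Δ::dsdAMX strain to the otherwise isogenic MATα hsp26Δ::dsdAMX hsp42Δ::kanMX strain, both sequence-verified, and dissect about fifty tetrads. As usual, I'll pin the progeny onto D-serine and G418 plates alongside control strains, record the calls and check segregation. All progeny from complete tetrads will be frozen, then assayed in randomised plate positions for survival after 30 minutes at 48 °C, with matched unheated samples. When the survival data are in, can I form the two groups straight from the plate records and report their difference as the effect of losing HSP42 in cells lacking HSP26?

I need the plate call to identify the genotype of the cells that are eventually heated. Both parents carry hsp26Δ::dsdAMX, so every spore inherits that deletion and should grow on D-serine. That plate cannot sort the progeny, but it doesn't have to. Only HSP42 is segregating, and kanMX sits in place of the gene, so G418 resistance reports the deletion directly. I expect two resistant and two sensitive spores per tetrad.

Could the drugs interfere with each other's calls? They are on separate plates, and dsdA and kanMX act by unrelated mechanisms. A weak G418 plate or heavy pinning could make sensitive cells look resistant, but the control strains and segregation check would expose that. False tetrads, mixed colonies and gene conversion should be uncommon, and many would also show up as abnormal segregation. With up to a hundred progeny per group, a rare undetected miscall would only slightly shrink the difference.

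Next I consider what is lost or changed before the assay. Keeping only complete tetrads could bias the sample if double mutants germinated poorly, but these small heat-shock proteins are dispensable for ordinary growth, and each normal tetrad contributes equally to both groups. All those progeny are frozen, so I am not picking the healthiest colonies. Any lasting difference in baseline viability is covered by the matched unheated samples, and uneven heating is spread across genotypes by the randomised positions.

Finally, something else could travel with the deletion. Mating type is on a different chromosome and assorts independently. The parents are otherwise isogenic and sequence-verified, making a linked second mutation unlikely, while unlinked ones would be shuffled between groups. The cassette does accompany the deletion, but nothing here suggests it would affect acute heat survival in drug-free medium.

I see no appreciable risk in using the records. I'll go ahead as usual, group by the G418 calls and report the difference as the effect of losing HSP42 in cells lacking HSP26 under this heat shock.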